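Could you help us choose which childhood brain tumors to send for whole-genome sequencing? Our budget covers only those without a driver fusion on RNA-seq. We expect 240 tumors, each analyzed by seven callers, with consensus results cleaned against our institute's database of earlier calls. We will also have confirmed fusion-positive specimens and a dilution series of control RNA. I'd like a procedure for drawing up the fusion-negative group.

A database of earlier calls records what software reported, and a real fusion can look common in it. Cleaning against it can therefore delete a driver that several callers found, putting that tumor in your negative group. This is known for one pair in a synthetic control. How often patient drivers are affected is unsettled, so test your pipeline before allocating genomes.

1. Match gene pairs regardless of order and require three callers. Demanding all seven would lose about a third of clinically relevant fusions.

2. Remove pairs present in over 10% of earlier cases, same-strand neighbors under 200,000 bases apart, and calls for which no caller has at least four reads. Make sure your commonest true driver sits below the frequency cutoff.

3. Exempt known pathogenic pairs from all three filters whenever at least two callers agree. Expect few extra calls, mostly irrelevant but occasionally a driver.

4. Examine single-caller detections of listed pairs separately. Confirm these and other rescued calls by an independent assay.

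5. Process the confirmed specimens and dilutions with filters disabled, enabled, and enabled with the exemption. Use each missing fusion's frequency, spacing and read support to identify the filter responsible. The read minimum can also remove real drivers.

6. If frequency removed a positive, list that pair and see which callers supplied its database entries. Should one dominate, try rebuilding the database from calls on which callers agreed. That repair is unproven, so retest every positive with the exemption off. If frequency removed none, keep the database, although only the tested pairs are cleared.

Unlisted drivers and very dilute fusions can still be missed, so label the remaining group "no driver fusion detected." Choose tumors for genome sequencing from that group, after running with the exemption on and resolving the rescued calls.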